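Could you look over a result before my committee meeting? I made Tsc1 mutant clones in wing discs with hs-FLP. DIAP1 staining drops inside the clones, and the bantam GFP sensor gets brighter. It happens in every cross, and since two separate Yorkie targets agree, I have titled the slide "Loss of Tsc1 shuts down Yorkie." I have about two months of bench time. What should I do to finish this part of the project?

Change the title to "Loss of Tsc1 lowers DIAP1 protein and bantam activity," and start reporter crosses now. Losing Tsc1 hyperactivates TOR, which can produce both changes while Yorkie activity stays apparently normal. DIAP1 seems to fall after transcription, independently of bantam. Since both products protect against apoptosis, a response favoring death could lower the pair every time without involving Yorkie.

First, put fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter into your clone background, and compare clones with neighboring tissue. Knock down yki separately to prove that you can see each signal drop. This deserves most of your time.

Second, stain DIAP1 in the diap1 reporter discs. If protein falls in cells whose reporter holds steady, the regulation probably bypasses Yorkie.

Third, read any Yorkie staining or phospho-S168 blot alongside transcription. Neither settles the matter. When TOR is inhibited, for instance, both suggest activation even though target binding and expression decline.

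Fourth, resolve conflicting readouts by chromatin immunoprecipitation at diap1 and bantam. Use largely mutant discs, since normal cells would dilute a change. Collect 150–200 per genotype, and include IgG, an unrelated locus and yki knockdown. Expect just two- to threefold enrichment at diap1 in controls.

Fifth, stain for active caspase, because dying cells can mask how much the clones grow. Supply DIAP1, bantam or both at doses that do not enlarge normal tissue, and see whether extra growth emerges.

Restore your original claim, worded as a reduction, only if the reporters fall, preferably with less binding and no change in unrelated genes. I expect a Yorkie-independent effect, but that view rests on limited negative evidence and the mechanism is unknown, so your knockdown control matters.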